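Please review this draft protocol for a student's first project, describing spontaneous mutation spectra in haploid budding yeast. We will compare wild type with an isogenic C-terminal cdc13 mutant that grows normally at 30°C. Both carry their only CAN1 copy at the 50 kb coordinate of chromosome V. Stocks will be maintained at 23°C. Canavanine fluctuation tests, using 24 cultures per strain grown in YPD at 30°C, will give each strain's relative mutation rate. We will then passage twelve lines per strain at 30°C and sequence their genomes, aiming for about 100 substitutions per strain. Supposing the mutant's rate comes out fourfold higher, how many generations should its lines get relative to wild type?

The tempting answer is a quarter as many generations. For that to work, I need the fourfold increase in canavanine resistance to reflect substitutions, and I need CAN1 to represent the genome in both strains.

Cdc13 caps telomeres, so I first wonder about resistance through loss of the chromosome end. As I recall, the first essential gene on that arm lies a little over 40 kb in, which would make terminal deletions reaching this reporter lethal in a haploid. That route is probably closed.

Local point mutagenesis is harder to dismiss. A poorly capped telomere can be resected for tens of kilobases, exposing single-stranded DNA that is highly mutable, and cells that restore the strand survive with their mutations. Reaching 50 kb should be uncommon, but it need not be common. For illustration, exposure in 1% of divisions at 300 times the usual mutation rate would give about a fourfold increase. Normal growth at 30°C would not reveal so small a subpopulation, and 23°C stocks would not prevent it arising during the assay.

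The terminal 50 kb of all 32 chromosome ends totals 1.6 Mb, about 13% of the genome. A fourfold increase confined there raises the overall rate only 1.4-fold, so quartering the generations would yield about 35 substitutions. Rates could be higher nearer the ends, but repeats there hamper variant calling. I cannot tell whether this allele behaves that way, and neither can this fluctuation test.

Using a remembered wild-type rate of roughly 0.003 substitutions per genome per generation, twelve lines need about 2,800 generations each. Carrying the mutant alongside adds plating but no calendar time, and any surplus mutations improve its spectrum.

I would give the mutant the same number of generations as wild type. There is a real risk that the increase is confined to chromosome ends, and shortening the passage would then leave the student too few mutations to compare.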